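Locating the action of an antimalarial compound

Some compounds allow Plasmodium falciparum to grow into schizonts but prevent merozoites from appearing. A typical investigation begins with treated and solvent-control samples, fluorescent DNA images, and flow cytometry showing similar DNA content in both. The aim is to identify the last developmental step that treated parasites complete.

Two separate counts are needed, because chromosome segregation and nuclear division are different events. Chromosome sets move apart within an unbroken envelope, and the final division of the nuclei occurs during segmentation. A blocked schizont can thus display a nearly full complement of DNA spots with only about half the expected nuclei.

When controls have matured, divide each sample. Count nuclear bodies in a Giemsa thin smear, and count "Hoechst foci" after ten minutes in Hoechst 33342 at 37°C. Begin with 100 schizonts per stain and condition in each of three independent experiments.

Apply the same bins to both counts. Since P. falciparum generally makes more merozoites than the rodent parasite P. berghei, take the top bin from your own mature controls, placing it where the final division is usually needed to reach it. Compare treated and control samples stain by stain.

A top bin that is well populated by Hoechst but nearly empty by Giemsa suggests that segregation proceeded and final division failed. Support for this inference is limited, and Giemsa can blur adjacent nuclei together, so establish it by imaging nuclear envelopes.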